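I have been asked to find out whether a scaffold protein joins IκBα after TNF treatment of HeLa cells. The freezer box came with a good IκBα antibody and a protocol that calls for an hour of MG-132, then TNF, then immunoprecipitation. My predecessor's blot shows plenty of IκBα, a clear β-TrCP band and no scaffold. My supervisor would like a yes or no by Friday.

I cannot say no yet, because every dish received MG-132. Blocking the proteasome can weaken a real interaction even as it improves recovery of the bait and another partner, so β-TrCP does not settle this. Evidence for that effect is slim, and I need to check it here. I will pick an early harvest from an inhibitor-free time course, using extra cells to compensate for lost IκBα. Then I will run vehicle and TNF, each with and without MG-132, and compare background-subtracted scaffold signal per unit of precipitated IκBα.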